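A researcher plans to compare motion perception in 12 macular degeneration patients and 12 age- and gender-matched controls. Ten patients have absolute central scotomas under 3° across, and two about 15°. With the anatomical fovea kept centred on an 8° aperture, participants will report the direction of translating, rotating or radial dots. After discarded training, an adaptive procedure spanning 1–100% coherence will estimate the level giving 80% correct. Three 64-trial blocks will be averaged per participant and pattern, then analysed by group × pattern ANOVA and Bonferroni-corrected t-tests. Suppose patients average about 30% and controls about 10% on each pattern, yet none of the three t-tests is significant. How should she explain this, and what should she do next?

A threefold difference that misses significance suggests a very large spread, and the design supplies a cause. A centred 15° scotoma hides the whole 8° aperture, so two patients can only guess, driving their estimates towards 100% on every pattern.

If those two score near 100%, the other ten must average about 16% to give a mean of 30%. The patient SD is then roughly 33 points or more, and the standard error of the group difference is nearly 10. That gives a t of about 2, short of the roughly 2.6 required after Bonferroni correction. The same two values therefore both inflate the mean and undermine the tests.

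She should confirm this from the individual thresholds and adaptive tracks, then report those two thresholds as unmeasurable because the stimulus was invisible. The nonsignificant tests do not establish normal motion perception. She should reanalyse the ten remaining pairs, disclosing the exclusion, to test the smaller difference of roughly 16% versus 10%, and retest the other two pairs with a much larger field, masked equivalently for the controls.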